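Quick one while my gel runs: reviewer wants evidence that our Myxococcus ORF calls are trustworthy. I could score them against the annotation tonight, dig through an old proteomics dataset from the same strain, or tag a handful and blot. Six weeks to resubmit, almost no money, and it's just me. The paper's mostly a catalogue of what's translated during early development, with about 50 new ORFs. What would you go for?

I'd go for the proteomics, since it's free, independent evidence that can test the new ORFs.

- Score against the annotation tonight anyway, reporting recovery of expressed genes. Require gene and call to share a stop codon and cover at least 70% of each other, since even a short fragment can share the stop.
- Search the raw spectra in FragPipe or MaxQuant against annotated proteins, your 50 ORFs and contaminants at 1% FDR. Inspect each novel match, since errors concentrate there.
- Compare the hit rate with annotated genes of similar length and expression. Expect only a few hits, as small proteins are easily missed.

Check first that the raw files exist and include developing cells. If they're vegetative only, test the ORFs also expressed then, and support the rest with replicate agreement and conservation across myxobacteria. I'd only tag if the reviewer explicitly asked, as strain construction could eat your six weeks.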